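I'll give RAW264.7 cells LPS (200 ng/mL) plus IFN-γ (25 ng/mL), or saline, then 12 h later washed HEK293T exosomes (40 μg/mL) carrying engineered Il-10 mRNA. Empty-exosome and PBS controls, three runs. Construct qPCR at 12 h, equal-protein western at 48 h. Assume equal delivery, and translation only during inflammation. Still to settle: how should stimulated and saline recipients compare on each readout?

Let's follow the message first and the protein second. With equal delivery, both sets of recipients start with the same amount of construct RNA, and qPCR detects it whether or not it is being translated. Activation could shift its turnover somewhat, but we have no particular reason to expect a large gap at 12 h. The stimulated cells have already had 12 h to become inflammatory when the exosomes arrive, so they can translate the message while the saline cells leave it silent.

We should ask whether HEK293T exosomes themselves change survival or growth. To erase our contrast, they would have to cripple the stimulated cells or inflame the resting ones enough to switch translation on. Neither is likely with washed vesicles at this dose. Equal protein loading absorbs modest differences in cell number, and the empty exosomes would reveal a gross carrier effect.

We also know that LPS induces the macrophages' own IL-10, which would run at the same position on the blot. IFN-γ tends to restrain that response, and our stimulated PBS and empty-exosome lanes measure it, so we can read the construct's contribution above that baseline.

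So we expect similar construct RNA in stimulated and saline recipients at 12 h, with construct-specific signal at background in the controls. At 48 h we expect clearly more IL-10 protein in stimulated recipients of the engineered exosomes, exceeding the stimulated controls, while saline recipients stay near baseline. Because IL-10 is secreted, a lysate band will understate total production, but the direction should hold.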